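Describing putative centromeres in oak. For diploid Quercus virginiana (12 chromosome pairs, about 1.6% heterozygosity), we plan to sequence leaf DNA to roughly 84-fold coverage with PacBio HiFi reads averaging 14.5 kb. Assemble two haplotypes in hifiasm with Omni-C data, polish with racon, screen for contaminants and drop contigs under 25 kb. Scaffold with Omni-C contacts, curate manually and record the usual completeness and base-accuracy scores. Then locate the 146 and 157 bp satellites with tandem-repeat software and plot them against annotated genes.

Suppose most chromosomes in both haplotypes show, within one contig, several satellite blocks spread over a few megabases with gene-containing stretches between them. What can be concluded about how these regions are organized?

Let's ask which step could manufacture this pattern. Extraction and shearing break DNA, but breaks alone cannot insert genes into satellites, and occasional library chimeras are outvoted at roughly 42-fold coverage per haplotype. Omni-C crosslinking and ligation give ambiguous contacts in repeats, so scaffolding and curation could misorder blocks. However, our blocks lie within single contigs, where those steps made no joins.

Could hifiasm itself misjoin them? Our 14.5 kb reads cannot span a long array, but they distinguish diverged repeat copies and anchor array edges in the flanking sequence, while 1.6% heterozygosity helps separate homologues. A local collapse is plausible, but we would need similar false joins on most chromosomes in both haplotypes, which is very unlikely. Racon may smooth repeat variants, and the contaminant and length filters may discard satellite scraps. These affect monomer sequences and array totals without creating megabase-scale interspersion. Even read depth and reads crossing the boundaries would provide direct confirmation.

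Finally, we should ask whether the genes are really transposon reading frames. Some may be, but nearly all would have to be to erase the gene-containing description, and homology and repeat annotation can check that. The arrays would be interrupted either way.

We can conclude that these putative centromeric regions are real mosaics of separate satellite arrays and gene-containing sequence extending over a few megabases. Exact array lengths are less secure than this arrangement. Identifying which blocks carry the kinetochore, and whether any genes lie within that domain, would take CENH3 mapping.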